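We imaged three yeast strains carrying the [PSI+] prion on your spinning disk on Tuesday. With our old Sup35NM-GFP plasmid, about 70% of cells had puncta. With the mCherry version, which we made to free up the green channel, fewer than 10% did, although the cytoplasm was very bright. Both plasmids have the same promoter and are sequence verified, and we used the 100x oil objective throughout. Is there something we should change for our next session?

I'd change the construct first, to Sup35NM-TagRFP-T, which shows [PSI+] puncta and keeps green free. Sup35NM-mCherry often looks diffuse in [PSI+] cells, probably because cleavage releases fluorescent fragments that can't join aggregates. The TagRFP-T fusion is also cleaved, but its fragments seem to be dark.

1. Next session, bring the same strains with the GFP plasmid to confirm they still carry [PSI+], plus a [psi-] control, and take unsaturated z-stacks.
2. If the background is high, try a shorter induction of one to two hours.
3. To check the cause, run unboiled, non-denatured lysates on SDS-PAGE and scan for fluorescent fragments, comparing with GFP. An anti-mCherry western can show free tag near 27 kDa, but not whether it fluoresces.
4. If you try another tag such as mScarlet-I, first confirm it gives puncta in these strains.

As a fallback, keep Sup35NM green and move your other marker to red.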